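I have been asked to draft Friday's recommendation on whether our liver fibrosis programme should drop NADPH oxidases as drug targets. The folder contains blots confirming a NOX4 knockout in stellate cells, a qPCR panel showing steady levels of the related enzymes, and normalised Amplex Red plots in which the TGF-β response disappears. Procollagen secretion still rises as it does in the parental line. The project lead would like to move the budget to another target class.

I need absolute H₂O₂ per milligram of protein per hour first, for both genotypes, treated and untreated. Normalised plots could conceal a higher knockout baseline. NOX1 can sustain that output without changing expression, while its partner p22phox climbs, so steady qPCR values don't reassure me.

I'll request partner blots and transient NOX1 siRNA in the knockout. If peroxide and procollagen induction both fall, oxidases remain candidates. Other labs' results vary, so our cells need their own test. For Friday, I can only say that losing NOX4 alone was insufficient.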